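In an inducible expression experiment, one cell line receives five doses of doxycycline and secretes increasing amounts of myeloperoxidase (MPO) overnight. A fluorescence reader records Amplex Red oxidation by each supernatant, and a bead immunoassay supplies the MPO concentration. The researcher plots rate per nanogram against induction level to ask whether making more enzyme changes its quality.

Let MPO enter the medium at a constant rate q, so that antigen after time t is T = qt. Hydrogen peroxide from cells and light-exposed medium irreversibly inactivates it without removing antigen. Approximating this loss with a rate constant k, active enzyme E obeys

dE/dt = q − kE, giving E/T = [1 − exp(−kt)]/(kt).

The plotted value is intrinsic activity multiplied by this fraction. Since k need not match across cultures, and is probably greatest at low expression, identical enzymes could produce a sloping plot. Nothing added afterward restores E. The fraction approaches one when k is made small during secretion.

Accordingly, induce in darkened complete medium containing catalase, renewed daily. Treat 0.5 µM as a provisional dose and titrate until one concentration gives plateau values at every induction level. Retain catalase-free and untransfected controls. Collect into 50 nM catalase and 1 mM PMSF.

Amplex Red detection needs peroxide, so immobilize MPO with antibody and rinse away the catalase first. Measure antigen in another aliquot, calibrate both instruments with the same purified MPO, and plot 100E/T. Only a trend persisting under full protection suggests altered enzyme quality.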